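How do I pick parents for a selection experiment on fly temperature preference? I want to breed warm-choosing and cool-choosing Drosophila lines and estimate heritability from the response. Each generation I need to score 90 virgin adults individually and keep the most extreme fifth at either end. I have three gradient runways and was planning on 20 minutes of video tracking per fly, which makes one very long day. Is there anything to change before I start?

Your estimate depends on ranking the parents correctly, and that long day undermines the ranking. The same fly chooses a warmer place in the evening than in the morning. You would partly be selecting on position in the queue, which offspring do not inherit, so the response would weaken and heritability would look too low.

Fortunately, most of your 20 minutes is unnecessary. Flies tested singly come to rest near their preferred temperature within about three minutes. Put one on each equilibrated runway, leave it alone for that long, and measure the temperature at its location once. Use that as its score, collect the fly and verify the gradient. Drop the tracking.

If changeover takes a minute, each runway handles 120 ÷ 4 = 30 flies in two hours, so your three cover all 90. Keep the same mid-afternoon slot every generation and intermix the lines.

Published support for three minutes is thin, so compare it with 10 and 20 on your equipment, using about twelve flies for each. Recheck if the cool line becomes slow, because cold-trapped flies can pass for cold-loving ones.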